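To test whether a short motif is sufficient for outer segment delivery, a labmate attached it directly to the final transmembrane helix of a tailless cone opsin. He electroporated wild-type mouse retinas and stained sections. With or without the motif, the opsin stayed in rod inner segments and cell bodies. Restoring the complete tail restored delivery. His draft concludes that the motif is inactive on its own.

Such images can arise when a cut removes the basic residue that helps secure a helix's cytoplasmic end. The opsin may then stay in the endoplasmic reticulum (ER) despite a functional motif. Replacing the whole tail cannot reveal which part mattered.

He should check for a deleted flanking lysine or arginine, then add it back to both existing truncations. Rescue only when residue and motif are together would suggest masking. A neutral residue controls for spacing, and larger tail elements belong in separate constructs.

Using a small amino-terminal tag, he should average the background-corrected outer segment fraction per mouse and compare it with full-length, untargeted and ER-resident controls. Roughly half of an untargeted membrane protein reaches the outer segment anyway, so arrival alone does not prove targeting. He should verify ER exit with endoglycosidase H and a PNGase F control, then repeat everything in rhodopsin knockout rods.

The precedent is limited to partial rescue of rhodopsin. For now, his draft should call sufficiency undetermined and mention the junction.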